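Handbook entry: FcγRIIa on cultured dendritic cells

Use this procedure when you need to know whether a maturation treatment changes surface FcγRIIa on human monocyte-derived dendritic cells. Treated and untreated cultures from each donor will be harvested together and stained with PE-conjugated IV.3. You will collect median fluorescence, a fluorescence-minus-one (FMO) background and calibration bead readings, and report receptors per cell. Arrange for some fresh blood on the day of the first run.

1. Chill the cells and add Human TruStain FcX, which preserves specific Fcγ receptor detection.
2. Add unlabeled 2B6 N297Q at 10 µg/mL, initially for 15 minutes. This is the essential addition. Saturating IV.3 binds FcγRIIb on blood B cells, and FMO subtraction cannot remove that signal. How far this affects cultured dendritic cells is unsettled, but a change in FcγRIIb could pass for a change in FcγRIIa.
3. Add saturating IV.3, starting with 20 minutes and no prior wash. Using less would undercount FcγRIIa.
4. On the first run, prepare duplicate blocked, unblocked and FMO tubes for both cultures and the blood, because laboratories do not all see the same effect.
5. Read the blood first to verify the block. Blocked B cells above FMO call for titrating 2B6 and seeking other background. A marked fall on classical monocytes calls for reviewing its dose and specificity.
6. Retain 2B6 if it lowers either culture's signal beyond replicate scatter. Omit it only once several donors show no difference in either condition with that IV.3 lot.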